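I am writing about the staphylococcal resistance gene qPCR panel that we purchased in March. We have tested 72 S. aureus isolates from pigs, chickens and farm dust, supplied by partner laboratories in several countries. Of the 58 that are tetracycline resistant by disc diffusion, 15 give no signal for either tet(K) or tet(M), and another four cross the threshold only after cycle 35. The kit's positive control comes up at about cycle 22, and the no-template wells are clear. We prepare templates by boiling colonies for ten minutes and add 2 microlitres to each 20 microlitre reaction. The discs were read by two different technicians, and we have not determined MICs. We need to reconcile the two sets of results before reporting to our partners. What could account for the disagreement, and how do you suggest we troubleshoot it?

The 15 negatives most likely carry a gene outside those two targets, particularly tet(L), which is common in livestock staphylococci. The four late signals more likely reflect poor template or carryover.

First, retest all 19 from fresh single colonies, neat and diluted 1:10, alongside an S. aureus target such as nuc. The kit control does not check your extraction.

- If nuc is strong and both tet targets are negative, test for tet(L), then tet(O). A late tet signal with strong nuc suggests carryover, mixed culture or primer mismatch, so do not score it positive.
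- If nuc is late or absent, suspect poor lysis, since S. aureus boils open inefficiently. Use lysostaphin at 100 µg/ml for 30 minutes at 37 °C, then column purify. If it stays negative, confirm the species.
- If dilution gives the same or an earlier Ct, inhibitors are present, so use less colony material or purified DNA.
- If good DNA still yields no gene, repeat the 30 µg disc test with ATCC 25923 and one set of breakpoints, and determine MICs for borderline isolates.

Sequence any confirmed resistant isolates that remain unexplained to find other genes or target variants. Meanwhile, report the 15 as "resistant by disc diffusion, tet(K) and tet(M) not detected" and the four as genotypically inconclusive.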